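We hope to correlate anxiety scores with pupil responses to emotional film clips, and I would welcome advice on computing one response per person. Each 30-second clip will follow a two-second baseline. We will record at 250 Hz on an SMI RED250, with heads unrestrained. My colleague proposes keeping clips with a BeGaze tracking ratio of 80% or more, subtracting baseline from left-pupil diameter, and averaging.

First establish how much pupil data each average would contain. In head-free RED250 recordings, many trials pass BeGaze's ratio because long gaps are labeled as blinks and never counted as lost. Roughly a third of one eye's signal can be absent at a near-perfect score.

For every clip and baseline, calculate coverage as raw left-eye samples with positive diameter and no blink label, divided by seconds times 250. Inspect blink durations too.

If you find large shortfalls or multi-second blinks, additionally exclude clips with a blink over 5,000 ms, a baseline blink over 500 ms, or fewer than 200 valid baseline samples. Strip zeros and blinks, padding blinks by 100 ms each side, then average. Allow for losing over a third of passing clips.

"Can we count on those rules, and what if the traces are still patchy?"

They remove the longest gaps, but have not been shown to beat other thresholds, and shorter gaps still accumulate. Set a minimum coverage before looking at anxiety scores, drop clips below it, and report usable seconds and exclusions alongside the correlation.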